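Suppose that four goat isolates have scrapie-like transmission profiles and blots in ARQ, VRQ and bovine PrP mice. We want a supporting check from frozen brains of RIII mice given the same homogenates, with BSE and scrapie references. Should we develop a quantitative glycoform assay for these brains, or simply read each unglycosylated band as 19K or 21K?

Reading identity from one band is risky wherever the alternatives can share it, because one gets counted as the other. That requires a host in which their patterns overlap. In some ovine PrP mice they do: scrapie can give 19K, and reference goat BSE can give 21K, even when another line with the same sequence never shows it. Identification therefore rests on individual blots together with efficiency, which for BSE is lowest in VRQ mice.

Here that comparison is already available, and the remaining brains are from wild-type RIII mice. In this host BSE gives 19K, while scrapie, including the CH1641-like form, gives 21K. Read the bands beside the references as usual, and take 21K as support for scrapie.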